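PIR3.5 is meant to show how much killing by the kinase inhibitor IPA-3 is nonspecific. In certain leukaemia lines, though, this "inactive" relative outkills the inhibitor, for reasons unknown. It has to be checked against solvent before anyone treats it as background.

Non-targeting RNA has a similar job in gene-silencing screens, yet can depress the reporter, possibly by silencing a host gene accidentally. Hits that depress it equally then look innocent. What I take from both is that a negative control's neutrality needs its own comparison.

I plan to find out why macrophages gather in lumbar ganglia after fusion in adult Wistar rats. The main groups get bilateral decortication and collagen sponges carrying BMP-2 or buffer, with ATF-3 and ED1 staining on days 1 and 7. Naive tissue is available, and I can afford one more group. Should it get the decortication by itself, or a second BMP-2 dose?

My negative control is unverified too, and if it drives the outcome, equalling it will be mistaken for inactivity. The buffer sponge sits where PIR3.5 and the control RNA do. Similar counts at every dose would persuade me that the implant did nothing and the operation everything. I needn't replace this control, however, as it correctly isolates what BMP-2 adds.

I'll take decortication alone. A sponge with only buffer can recruit macrophages to neighbouring ganglia and nerves, probably from a distance. I can't infer a surgical cause from ATF-3, which can rise just as far in unimplanted rats that accumulate fewer macrophages. I'll match the exposures and count day-7 ED1-positive cells per area in ganglion and nerve. If the buffer group exceeds decortication alone despite similar day-1 ATF-3, I'll attribute the difference to the soaked sponge.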